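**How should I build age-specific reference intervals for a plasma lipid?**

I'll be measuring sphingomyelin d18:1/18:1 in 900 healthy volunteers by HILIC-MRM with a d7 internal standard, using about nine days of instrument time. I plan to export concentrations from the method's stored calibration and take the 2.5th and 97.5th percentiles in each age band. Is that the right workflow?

**Best answer**

Secure the concentrations first. Over nine days the calibration slope can wander, d7 standard notwithstanding, and a stored curve would then shift or widen your intervals. Pooling curves won't remove that trend.

Space curves evenly, at least one per 96-well plate, and distribute six QCs through each plate. Keep a single calibration if slopes and QC area ratios agree within replicate scatter throughout. If they move in step, use each sample's nearest curve in injection order, which can roughly halve this analyte's analytical CV. Then calculate your percentiles.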